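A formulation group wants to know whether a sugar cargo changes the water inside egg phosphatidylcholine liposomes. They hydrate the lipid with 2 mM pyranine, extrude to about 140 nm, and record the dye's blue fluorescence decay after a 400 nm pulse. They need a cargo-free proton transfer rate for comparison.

Each dye population, with signal fraction fᵢ, loses protons at rate kᵢ. Before recombination matters, I(t) ∝ exp(−t/τ)Σfᵢexp(−kᵢt), where τ ≈ 5.5 ns. The lifetime-corrected initial decay therefore gives k = Σfᵢkᵢ.

External dye dominates this sum, giving the bulk 9 ns⁻¹, so gel-filter just before measuring. Trapped dye faces abundant lipid and probably associates with it, so expect about half that rate despite the wide lumen. Evidence is limited, so fit your own cargo-free liposomes, starting at 5 ns⁻¹. This average does not report surface transfer, which requires lipid-tethered dye.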